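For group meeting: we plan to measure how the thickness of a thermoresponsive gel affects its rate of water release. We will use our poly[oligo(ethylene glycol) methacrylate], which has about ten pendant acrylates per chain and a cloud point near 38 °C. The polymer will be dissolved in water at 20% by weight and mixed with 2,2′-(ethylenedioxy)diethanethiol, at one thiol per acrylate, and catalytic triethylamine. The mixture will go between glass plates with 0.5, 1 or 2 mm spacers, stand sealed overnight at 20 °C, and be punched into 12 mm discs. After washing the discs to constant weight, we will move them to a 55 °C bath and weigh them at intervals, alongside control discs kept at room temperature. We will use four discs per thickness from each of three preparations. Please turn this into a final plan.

A thickness effect should be easy to see if we get uniform sheets that shrink at 55 °C slowly enough to weigh. Ten acrylates per chain at 20% polymer should give a network comfortably. Crosslinking may shift the transition from 38 °C, but we have about 17 degrees of margin on either side, so neither phase separation during curing nor failure to shrink seems likely. The esters could hydrolyse in base, but washing removes the amine, and continued swelling would show in our weights and room-temperature controls.

If diffusion governs release, the 2 mm discs should take roughly sixteen times as long as the 0.5 mm ones, somewhat less given loss through the rim. That probably means minutes to hours, which we can follow by hand. A dense skin might slow release, but that would be part of the behaviour we want to measure.

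What we have taken for granted is that the mixture stays liquid until it is between the plates. The overnight cure suggests a slow reaction, yet in water even a little triethylamine generates plenty of thiolate, and these chains need only a small fraction of their acrylates linked to gel. There is a real risk of setting within seconds to minutes, perhaps before the dithiol has dispersed. We cannot be sure of the timing, but the narrowest mould would fill worst, so defects could masquerade as a thickness effect.

Before casting, we will time gelation in a small vial, dispersing the dithiol in ice-cold polymer solution and adding triethylamine last, and reduce the amine if needed until we have about five minutes of flow. We will mix all three preparations that way, fill the waiting moulds at once and cure overnight at 20 °C. Punching, washing and weighing then proceed as proposed, with four discs per thickness from each preparation, and we will compare the times to half of the final water loss.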